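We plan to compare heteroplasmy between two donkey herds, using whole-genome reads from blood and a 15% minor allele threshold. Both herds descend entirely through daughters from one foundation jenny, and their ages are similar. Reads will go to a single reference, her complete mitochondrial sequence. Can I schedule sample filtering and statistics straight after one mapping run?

Whenever groups share one measuring standard, I ask whether something incidental lifts the score in one of them. Finches hearing song also tend to hop, for example, and because hopping induces the gene used to map brain activity, movement can be mistaken for hearing.

With mitochondrial counts, the incidental trait is ancestry. Donkeys mapped to a reference from another deep maternal lineage show inflated heteroplasmy, even with strict filters, and need remapping to their own. But that requires deep divergence between some animals and the reference. All of yours inherited their mitochondria from the animal who supplies it, so both herds are already matched.

Yes, book one run. Map both herds to her sequence with identical settings, count mixed sites at 15%, and proceed directly to your usual quality control and comparison.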